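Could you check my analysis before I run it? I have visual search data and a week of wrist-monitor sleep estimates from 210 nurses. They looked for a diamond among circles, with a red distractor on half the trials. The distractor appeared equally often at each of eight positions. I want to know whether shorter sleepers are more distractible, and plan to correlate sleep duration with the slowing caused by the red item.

Your planned correlation fits the question. Extra adjustment is needed when a distractor favours one position and each person's advantage at that position is treated as learning ability. People who are captured more have more to suppress, so such a score can inherit capture's correlations. Your eight positions were equally likely. There was no favoured location to learn, and capture is itself what you want to measure.

For each nurse, subtract mean correct response time without the distractor from mean correct response time with it. Check error rates too, in case some nurses traded accuracy for speed.

Estimate reliability as you would for any difference score. Split trials randomly within each condition many times, correlate the half scores, and correct the average with 2r/(1+r). This tells you how much noise could weaken your result.

Then inspect the scatterplot of slowing against sleep duration and report the correlation with its confidence interval. A negative value would mean that shorter sleepers tend to be more distracted, though it would not establish that short sleep is the cause.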